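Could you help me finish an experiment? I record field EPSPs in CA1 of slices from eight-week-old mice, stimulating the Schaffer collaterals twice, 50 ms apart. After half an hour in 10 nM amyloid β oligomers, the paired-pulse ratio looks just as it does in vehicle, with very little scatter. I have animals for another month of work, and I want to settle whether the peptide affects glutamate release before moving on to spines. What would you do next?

Each slope you record reflects both the glutamate released and the AMPA receptors available to detect it. More release normally lowers the paired-pulse ratio (PPR). But if the first pulse usually desensitizes receptors, and oligomers have already desensitized them at rest, the ratio could be biased upward and hide that fall. Low scatter cannot exclude such a bias.

This explanation is unreplicated, and labs disagree on whether desensitization normally lowers PPR, so test it in your slices. Increased release at doses like yours has broader support, while several hundred nanomolar can reduce release.

Spend most of your month comparing oligomers with vehicle by FM1-43 unloading or pHluorin imaging. Both measure release independently of postsynaptic receptors. Then use cyclothiazide, which blocks desensitization, as a supporting test only, because it can itself alter release and inhibition.

1. Give both groups 100 µM cyclothiazide, matching solvent and exposure. Run time-matched slices without it to separate its effect from drift.
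2. Allow at least 10 minutes for stabilization, and check for population spikes as responses grow.
3. Record baseline pairs at several intervals, including 25 and 50 ms.
4. Add oligomers or vehicle with the drug still present, and repeat after 30 minutes.
5. Divide the mean second slope by the mean first slope, and compare the change between groups. A lower PPR with a larger first response supports increased release, and the reverse supports a decrease.
6. In separate slices, add cyclothiazide after oligomers or vehicle. Directly test ΔPPR(vehicle) − ΔPPR(oligomers), where Δ is the change caused by cyclothiazide. Masking predicts a positive value, but is unsupported if control PPR does not rise.

Favor imaging if the methods disagree. If release rises, blocking CaV2.1 channels will test whether they drive it. For now, report that your unchanged ratio does not exclude altered release.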